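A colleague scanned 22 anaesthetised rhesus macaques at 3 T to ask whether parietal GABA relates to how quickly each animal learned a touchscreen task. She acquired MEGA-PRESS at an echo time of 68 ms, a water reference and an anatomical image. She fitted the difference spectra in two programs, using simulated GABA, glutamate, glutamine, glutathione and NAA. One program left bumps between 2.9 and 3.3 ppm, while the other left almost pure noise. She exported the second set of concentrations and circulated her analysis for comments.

That quiet residual needs explaining. Co-edited macromolecules supply about half of the 3.0 ppm peak, and a feature of uncertain origin can sit at 3.2 ppm. Her basis describes neither, so the second program may have widened GABA to cover both. That would probably inflate GABA+ (GABA plus macromolecules) and blur the differences between animals. I suggest these revisions, of which the first matters most.

1. For each program, overlay the mean spectrum, individual components, baseline and residual, separating scanner vendors if there are several. Distrust a GABA curve that reaches across 3.2 ppm. Also distrust a baseline that climbs under 3.0 ppm, which probably lowers the estimate. Of the existing fits, prefer one with neither fault, even if it leaves bumps.
2. If possible, refit with a macromolecule Gaussian at 3.0 ppm, 14 Hz wide at half maximum and scaled to two protons. Keep the baseline stiff and report the Gaussian plus GABA. Redraw the overlay, because the new component can also absorb the neighbouring feature. Expect only a modest gain.
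3. Segment each voxel. For each fit, rank-correlate water-referenced GABA+, without tissue correction, with grey matter fraction, excluding bivariate outliers. Grey matter holds more GABA than white, so the relation should be positive. If she adds animals from other centres, she should first multiply each method's values at each centre by the global median divided by their own median.
4. Bootstrap the animals to compare those correlations, and distrust a clearly weaker method. With only 22 animals this will probably be inconclusive, so the overlay should decide.

The tissue correlation is only a proxy for accuracy, and this advice rests mostly on default fits in young adult humans. Her own component plots will show whether the macaque fits behave in the same way.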